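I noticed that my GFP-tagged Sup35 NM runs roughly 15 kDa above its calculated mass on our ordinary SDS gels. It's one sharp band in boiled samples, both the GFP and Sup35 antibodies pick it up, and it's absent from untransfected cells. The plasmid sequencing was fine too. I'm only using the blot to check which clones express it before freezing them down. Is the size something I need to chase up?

No, you can go ahead and freeze the clones. Sup35 NM is well known for running above its calculated mass, largely because the highly charged M domain binds SDS and migrates atypically, and an extra 15 kDa or so is unsurprising for the fusion. A single sharp band that both antibodies recognise, absent from untransfected cells and backed by good sequencing, is all the identification you need.

Just note the apparent size for whoever blots it next. Before freezing, take a quick look at the live cells too, since GFP will show whether each clone expresses evenly and whether the signal is diffuse or already in foci, which a boiled sample won't tell you.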